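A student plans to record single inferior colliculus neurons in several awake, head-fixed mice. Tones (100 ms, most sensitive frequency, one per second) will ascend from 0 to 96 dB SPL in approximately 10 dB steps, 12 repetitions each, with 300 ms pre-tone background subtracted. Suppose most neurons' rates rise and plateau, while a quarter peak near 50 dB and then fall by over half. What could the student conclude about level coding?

A neuron whose firing rises and plateaus signals increasing level over its dynamic range and then saturates. One that peaks and falls is nonmonotonic, responding best to a particular range of levels. A fall of more than half is a substantial effect, and subtracting the pre-tone background allows for slow changes in spontaneous firing.

Because the levels always ascend, the loudest tones also come last, so it is worth asking whether accumulated adaptation could produce the fall. It would have to build up across trials enough to halve a response despite increasing sound level. Here each tone lasts only 100 ms and is followed by 900 ms of silence, while most adaptation to brief tones in the colliculus recovers within tens to hundreds of milliseconds. The whole series takes only about two minutes and delivers roughly 13 seconds of sound, with no reinforcement to encourage lasting plasticity. The decline also begins just above 50 dB, before the loudest tones have been played, and most neurons hold their rates through the identical sequence. A slower component of adaptation might trim the upper ends of the curves, but it is very unlikely to create such pronounced peaks. Inhibition that strengthens with level is a well-established feature of the auditory pathway and readily accounts for this shape.

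The student can conclude that the awake mouse inferior colliculus represents level in at least two ways at each neuron's most sensitive frequency. Most neurons increase their rate until they saturate, while about a quarter are tuned to moderate levels near 50 dB SPL. A tuned neuron alone is ambiguous, since it can fire equally to a quiet and a loud tone, but the two types together can distinguish levels that either would confuse on its own.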